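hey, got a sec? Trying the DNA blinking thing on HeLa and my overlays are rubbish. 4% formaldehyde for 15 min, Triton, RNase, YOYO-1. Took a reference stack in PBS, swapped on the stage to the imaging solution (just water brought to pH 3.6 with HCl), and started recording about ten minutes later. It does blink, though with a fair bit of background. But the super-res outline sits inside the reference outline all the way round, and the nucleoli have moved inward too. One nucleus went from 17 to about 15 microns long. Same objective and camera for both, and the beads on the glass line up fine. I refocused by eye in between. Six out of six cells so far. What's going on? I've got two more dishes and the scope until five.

The sudden drop to pH 3.6 is most likely shrinking your nuclei, despite fixation, and raising the background. The beads rule out the optics, and refocusing wouldn't consistently pull the nucleoli inward too.

Slow acidification distorts much less, so take references on one dish now and seal it in fresh PBS with 10% glucose, 0.5 mg/mL glucose oxidase and 40 µg/mL catalase. Record once the pH in a parallel sample drops below 4 and isolated flashes appear, rechecking size first. That takes three to five hours, so save the dish for tomorrow if time is short.

On the other dish, take quick, low-power stacks in PBS, then every five minutes after your usual swap, comparing the widest planes. Once the size settles, take your reference in that solution and record without refocusing. That should fix the overlays, though the nuclei will still be shrunken.

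For size measurements today, or if slow acidification still shrinks them, use neutral MEA and oxygen scavenger buffer instead. Less YOYO-1 may also help the background. Don't rescale the first six for measurements, since shrinkage may be uneven.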